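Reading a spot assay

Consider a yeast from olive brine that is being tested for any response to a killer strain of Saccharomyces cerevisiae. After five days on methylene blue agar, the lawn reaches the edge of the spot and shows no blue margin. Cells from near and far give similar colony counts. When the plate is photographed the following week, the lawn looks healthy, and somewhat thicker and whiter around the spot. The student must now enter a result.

The thick white border may itself be a response. Toxin exposure can produce a late halo enriched in elongated, viable cells, which clearing, dye and colony counts all miss because they register only inhibition or death. Repeat the extended incubation with a toxin-cured derivative alongside the producer. Under the microscope, determine the ratio of elongated to normal cells beside each spot and in distant lawn. Since starvation also elongates cells, credit the toxin only if the cured spot has no halo. Until then, enter "no killing detected; morphology not assessed."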